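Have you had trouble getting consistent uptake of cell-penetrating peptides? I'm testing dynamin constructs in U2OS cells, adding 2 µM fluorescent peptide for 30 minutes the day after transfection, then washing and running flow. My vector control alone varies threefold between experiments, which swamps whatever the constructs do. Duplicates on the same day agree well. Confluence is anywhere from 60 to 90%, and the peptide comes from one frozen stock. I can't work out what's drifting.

Day-to-day swings are common in this assay, and I'd look first at confluence, since 60 to 90% changes both endocytosis and the dose per cell. Seed counted cells on a fixed schedule, aiming for 70%.

The transfection comes next. Assuming your peptide is cationic, it binds surface heparan sulfate, which PEI, and possibly some cationic lipids, can mask or deplete. Duplicates share a transfection mix, so they would agree while separate experiments drift. Fix the reagent dose per cell and the complexing time, change the medium after four to six hours, and assay at 48 hours if the constructs are tolerated.

Surface-bound peptide can also dominate the signal. Wash three times with cold 0.5 mg/ml heparin, trypsinise for a fixed time, and exclude dead cells, which stain very brightly. Finally, even one stock can drift through thawing and adsorption, so use single-use aliquots in low-binding tubes and keep serum content constant.

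On three separate days, run untransfected and vector cells at two densities, with a 4°C binding control and beads to track the cytometer. If only vector cells swing, it's the transfection, and electroporation or inducible lines are your fallback. If both swing at matched density, look at peptide handling and washing.

Express results relative to same-day vector at matched expression, and include fluorescent transferrin to confirm that your dynamin constructs are working. If you use PEI, normalising to vector may not cancel its effect, because a dynamin construct could slow the heparan sulfate loss and leave more sites for peptide to bind. In that case, repeat the comparison with Lipofectamine, checking that vector cells match untransfected ones.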